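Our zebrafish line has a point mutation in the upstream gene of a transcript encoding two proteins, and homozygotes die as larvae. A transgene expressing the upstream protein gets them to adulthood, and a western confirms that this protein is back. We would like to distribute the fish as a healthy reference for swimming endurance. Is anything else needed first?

Make a rescue line carrying both intact coding sequences in their original arrangement. The mutation may also reduce the downstream protein through their shared RNA, and fish can have enough to survive while lacking enough to swim normally.

This is untested for your allele, so blot that protein in replicate pools of wild-type, mutant and both kinds of rescued larvae before deaths begin. Divide loading-corrected signals by the wild-type value, and check adult endurance against wild-type siblings. Distribute your original line only if both measures are normal.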